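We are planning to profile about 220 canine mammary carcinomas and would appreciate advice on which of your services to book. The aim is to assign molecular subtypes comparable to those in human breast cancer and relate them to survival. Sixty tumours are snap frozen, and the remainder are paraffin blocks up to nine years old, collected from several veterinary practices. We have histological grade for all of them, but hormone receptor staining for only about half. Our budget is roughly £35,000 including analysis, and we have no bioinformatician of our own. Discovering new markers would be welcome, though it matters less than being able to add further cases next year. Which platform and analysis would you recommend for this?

I'd book a custom canine NanoString nCounter panel, with pathology review, RNA extraction and analysis included. It tolerates degraded RNA from old blocks and makes adding cases straightforward. Choose about 100 to 150 genes covering PAM50 orthologues, myoepithelial and immune markers, and housekeepers.

Start with a pilot of 24 samples, including the oldest blocks, different practices and any frozen and paraffin pairs. If the frozen tumours also have blocks, use paraffin throughout. Order enough probes for next year and include a reference RNA in each batch.

As rough allocations pending quotes, allow £20,000 for extraction and profiling, £6,000 for pathology and completing the receptor staining, £6,000 for analysis and £3,000 for repeats.

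Request both PAM50-style calls and unsupervised clustering, since human subtypes transfer imperfectly to dogs, followed by Cox models adjusted for grade, size, age and neuter status. Ask for a fixed classifier that you can apply to new cases.

If discovery becomes the priority, 3' RNA sequencing is the alternative, though old blocks will fail more often and batches are harder to combine. Otherwise, keep the frozen tissue for sequencing later. Before booking, confirm that the practices can supply follow-up, because the number of recorded deaths will limit the survival analysis.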